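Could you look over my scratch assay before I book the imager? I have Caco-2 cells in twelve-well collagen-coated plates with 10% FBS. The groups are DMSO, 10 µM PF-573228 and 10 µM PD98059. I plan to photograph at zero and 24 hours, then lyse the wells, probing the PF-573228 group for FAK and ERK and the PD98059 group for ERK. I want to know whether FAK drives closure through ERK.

The most useful change is to add a one-hour harvest and allow for ERK going up. In Caco-2 cells in serum, PF-573228 can increase phospho-ERK within an hour and roughly double it by the next day, although FAK phosphorylation and closure both decrease. PD98059 can suppress ERK initially and then let it rebound above control. Your endpoint ERK blot could make two active drugs look useless.

1. Seed sister plates for lysis at one and 24 hours. Put DMSO wells on each, and dose them exactly as you dose the imaged plate.
2. Probe every group for FAK-pY397, total FAK, phospho-ERK and total ERK. MEK inhibition can increase FAK phosphorylation, so that group needs all four antibodies too.
3. Compute fold change as (phospho/total with drug)/(phospho/total with DMSO at the same time). Use two-sided tests, and set the number of independent repeats from a pilot, expecting late ERK to be noisiest.
4. Confirm PF-573228 activity from the drop in pY397. Confirm PD98059 activity from the early ERK blot.
5. If ERK switches from low to high, add harvests and photographs in between, perhaps at 4, 8 and 16 hours. Compare closure within each interval, because the final deficit might all arise during early blockade.
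6. If FAK inhibition raises ERK, run a dose series and an unrelated FAK inhibitor or knockdown. A rise that persists supports an on-target effect. Feedback remains an untested explanation, and 10 µM could affect other targets.

Reports from other cell types are mixed, with ERK falling or staying level, and your scratched monolayers may differ from subconfluent cultures. Let your own two harvests establish the direction. If pY397 and closure fall while ERK is high at both times, your data do not support loss of overall ERK phosphorylation as the reason for slower closure.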